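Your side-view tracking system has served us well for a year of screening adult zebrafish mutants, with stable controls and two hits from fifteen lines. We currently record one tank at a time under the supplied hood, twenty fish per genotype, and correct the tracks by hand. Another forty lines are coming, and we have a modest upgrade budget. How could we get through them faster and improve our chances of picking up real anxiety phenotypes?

I'd spend the money on recording four to six tanks at once and eliminating most of the hand correction. Forty lines with sibling controls means about 1,600 fish, so at ten minutes each including changeover, four tanks would cut recording from roughly 270 hours to 70 or 80.

I'd make the changes in this order:

- Improve contrast with a diffuse 850 nm infrared backlight and an infrared-sensitive camera with a matching filter. Mask surface and wall reflections, then review only tracks with gaps or jumps, plus a random tenth.
- Add identical tanks with opaque dividers, and balance genotypes across positions. Check that your licence supports multiple arenas. Two cameras covering two or three tanks each give less parallax than one wide view.
- Test each line both hooded and exposed to the room, in balanced order, scoring all three depth zones. Enclosure can hide bottom-dwelling in mutant shoals, probably by offering shelter, and reveal surface-dwelling in other lines, even with stable controls. This doubles recording, and how often it matters is unknown, especially for single fish, so start with your thirteen negative lines.
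- Put some of the saved time into more fish. Twenty per genotype gives 80% power only for effects of about 0.9 standard deviations, whereas 35 gets you to about 0.7. If fish are limiting, screen at twenty and retest borderline lines generously.
- Add a light/dark preference test a couple of days later. It needs only a simple tank and an overhead camera, and can catch phenotypes that diving misses.

Keep the visible lighting and tank dimensions as they are, since both affect your baseline. Controls spending around 50 to 70% of their time in the bottom third leave room to detect changes either way. Before switching, run wild types and both existing hits on the old and new arrangements, and check that automatic scores match corrected ones. If a larger enclosure shifts the results, duplicate your present hood for the hooded runs instead.

Fix one primary measure, such as bottom time over six minutes, and use speed and freezing to help separate anxiety from motor problems. Forty tests at p < 0.05 could give about two hits by chance in each setting, so confirm every candidate in an independent clutch, including your original two. Meanwhile, reanalyse your existing tracks minute by minute, because averages can hide slow habituation.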